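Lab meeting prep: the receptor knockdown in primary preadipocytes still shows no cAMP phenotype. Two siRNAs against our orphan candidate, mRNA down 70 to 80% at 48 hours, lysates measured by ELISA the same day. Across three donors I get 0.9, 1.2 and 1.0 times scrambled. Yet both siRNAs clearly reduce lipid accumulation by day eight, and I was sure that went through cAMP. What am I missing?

You may be missing the right moment, since resting cAMP at 48 hours says little about signaling during differentiation. But the lipid effect may also be independent of cAMP. I'd work through it in this order:

1. Basal cAMP is low and rapidly degraded, which hides differences in production. Measure accumulation over 15 to 30 minutes with 0.5 mM IBMX, with and without about 1 µM forskolin to expose Gi coupling.
2. The timing may be wrong. Protein can lag behind mRNA, and the receptor or its ligand may appear only after induction. Sample at induction and on days two and four, checking knockdown and phospho-CREB alongside.
3. The receptor may use another pathway, especially if the phenotype survives an IBMX-containing cocktail. See whether pertussis toxin (Gi), YM-254890 (Gq) or a ROCK inhibitor (downstream of G12/13) mimics or erases the difference.

The most direct test is whether 8-bromo-cAMP during induction restores lipid in knockdown cells relative to equally treated scrambled controls. Count nuclei and measure PPARG and FABP4 too, to separate fewer cells from poorer differentiation.

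For lab meeting, say that two siRNAs reduce lipid accumulation, with no detectable change in basal cAMP at 48 hours across three donors, and that the mechanism is open.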